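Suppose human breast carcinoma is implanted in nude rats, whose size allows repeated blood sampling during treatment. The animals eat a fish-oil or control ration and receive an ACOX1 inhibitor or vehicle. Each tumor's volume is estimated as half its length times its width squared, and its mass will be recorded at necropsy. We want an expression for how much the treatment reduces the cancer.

Use drained mass multiplied by the viable cancer fraction of whole sections, and treat size as secondary. To see why, write intact mass as

M = C + N + S + F,

where the terms are living cancer, necrosis, stroma and drainable fluid. Balances and calipers reflect the sum. With fish oil and ACOX1 inhibition, C can fall while other terms apparently rise, leaving M steady.

Bisecting and draining removes F, giving D = C + N + S. In representative sections, area fraction estimates volume fraction, so for similar tissue densities f ≈ C/D. Hence C ≈ f × D.

Representativeness is the crucial condition, and selected fields violate it. Scan complete sections at three or more evenly spaced levels and score them blind. The numerator of f is the area of pan-keratin-positive cells with intact nuclei outside necrosis. Its denominator is all tissue, excluding skin and empty spaces.

The reduction on each ration is 1 − C(drug)/C(vehicle), using geometric means across rats. The supporting evidence is sparse and comes from mice, so check whether f and M − D actually differ between your arms.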